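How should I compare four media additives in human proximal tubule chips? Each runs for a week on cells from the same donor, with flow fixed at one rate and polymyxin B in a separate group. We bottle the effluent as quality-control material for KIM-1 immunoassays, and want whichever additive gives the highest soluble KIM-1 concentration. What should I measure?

**Best answer:** People will warn you that different flows dilute the protein differently, but yours is fixed.

Your setup does resemble one where a downstream response stands in for an earlier event, and cases lacking that response get missed. In fission yeast, a nuclease cutting near a dispensable chromosome end looks inactive in a killing assay because the cells survive. Likewise, tubule cells can die while KIM-1 stays flat and polymyxin B raises it normally, so safety claims need viability counts and exposure measurements.

That error needs a gap between what you measure and what you want to know. You have none, because released protein is your product. An additive that yields little is a poor choice whatever happens to the cells.

Collect effluent over equal intervals, run an ordinary KIM-1 immunoassay with a standard curve, and average across replicate chips. Choose the additive giving the highest concentration.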